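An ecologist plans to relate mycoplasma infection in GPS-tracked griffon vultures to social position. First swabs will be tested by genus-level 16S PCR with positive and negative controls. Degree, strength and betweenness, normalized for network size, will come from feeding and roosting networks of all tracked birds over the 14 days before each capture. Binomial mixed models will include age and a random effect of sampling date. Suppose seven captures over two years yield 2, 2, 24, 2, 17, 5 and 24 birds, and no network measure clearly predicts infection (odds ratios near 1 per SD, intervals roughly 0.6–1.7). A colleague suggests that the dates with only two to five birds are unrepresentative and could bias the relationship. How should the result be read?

Let's put the numbers on the board. We have 76 birds, with 65 from the three large captures and 11 from the four small ones. Two birds certainly give us a poor estimate of prevalence on their date, but we are estimating a slope across individuals. The model doesn't weight dates equally, and the random effect shrinks poorly supported date estimates towards the mean. Each bird's position also comes from the network of all tracked birds, so a capture of two doesn't mean a network of two.

What would it take for those dates to mislead us? About 14% of the sample would have to cancel a real relationship in the other 86%. Those birds would need extreme network scores and infection outcomes running against the trend, or capture would have to select jointly on infection and social position. Small catches alone imply neither. They mainly add noise, and a refit using the three large dates will probably give similar estimates with slightly wider intervals.

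We should also ask what a positive swab represents. Genus-level PCR pools Mycoplasma species, some of which may be carried for long periods, so a bird could have acquired its infection well before our 14-day window. That matters if we make claims about the transmission of a particular species, but it doesn't invalidate a comparison of current carriage with recent social position.

So we read the result as it stands: after accounting for age and date, there is no clear association between these network measures and mycoplasma detection, and the small captures are unlikely to explain that. Our intervals argue against strong effects, such as a doubling or halving of the odds per SD, while leaving room for roughly 40% lower to 70% higher odds. We keep all seven dates and report those limits, without concluding that social contact plays no part in transmission.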